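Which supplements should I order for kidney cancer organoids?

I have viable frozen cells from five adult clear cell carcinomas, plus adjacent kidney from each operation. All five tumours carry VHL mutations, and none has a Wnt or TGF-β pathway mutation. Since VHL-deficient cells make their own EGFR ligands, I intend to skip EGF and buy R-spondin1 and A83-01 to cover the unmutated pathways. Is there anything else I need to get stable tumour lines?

Best answer: Reverse those choices. Keep EGF, and grow your lines without R-spondin1 or A83-01. Adult renal carcinomas generally need added EGF despite making related ligands, and they form organoids without the other two. Normal kidney benefits from both, so your recipe would deprive the tumour while helping any normal cells mixed into it.

Mutations can mislead about dependence, so buy enough of everything to measure it:

1. Make a rich medium from Advanced DMEM/F12, B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190, plus R-spondin1, A83-01, noggin and FGF10 at customary levels. These are conventional starting amounts.
2. Make further versions, each missing one factor.
3. Seed every tumour and every adjacent kidney sample in every version, at about 20,000 cells per 40 µL dome of over 75% Matrigel. Include 10 µM Y-27632 during dissociation and the first week.
4. After two weeks, calculate each sample's ratio as organoids without the factor divided by organoids in rich medium.
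5. Remove factors whose tumour ratio stays near one, especially if the normal ratio falls. This comparison matters most, because tumour wells alone cannot tell you what holds back normal cells. Expect to remove R-spondin1 and A83-01, along with the unneeded noggin and FGF10.
6. Inspect shape as well. Without SB202190, tumour organoids can turn hollow and cystic, which counting misses.
7. Try all the omissions together for several passages, since factors can cover for each other. Expect to split 1:2 to 1:3 every two to three weeks.
8. Compare histology, mutations and copy number with the original tumours, and follow 3p loss and the VHL mutant allele fraction. A declining fraction suggests normal overgrowth.

Do that last check even if growth looks good, because how strongly this medium protects a mixed culture is unknown. An occasional tumour does grow without EGF, and your plates will reveal it.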